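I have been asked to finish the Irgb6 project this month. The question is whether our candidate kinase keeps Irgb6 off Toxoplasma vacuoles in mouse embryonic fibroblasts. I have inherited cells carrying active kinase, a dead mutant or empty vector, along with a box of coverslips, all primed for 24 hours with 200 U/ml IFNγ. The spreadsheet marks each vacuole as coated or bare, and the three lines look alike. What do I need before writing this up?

IFNγ sets how much Irgb6 a cell makes, and at 200 U/ml there may be more than a limited pool of kinase can handle. A vacuole with half its coat gone would also have been marked coated. So far, I can only say that the coated fraction was unchanged at one dose.

My first job is a titration in vector cells at 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml, measuring abundance and loading. Then I will compare all three lines where loading is still climbing, keeping 200 for reference. The lowest dose with reliable signal matters most. It might be near 0.3, but that figure has little evidence behind it, so my curve decides.

I will pick 20–40 vacuoles per condition by phase contrast and measure background-subtracted intensity at one unsaturated exposure. For each dose and repeat, I want 1 − (active mean / control mean). I should also check that Irgb6 levels match and look for phosphorylation. If intensities agree throughout the responsive range, I will believe the negative.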